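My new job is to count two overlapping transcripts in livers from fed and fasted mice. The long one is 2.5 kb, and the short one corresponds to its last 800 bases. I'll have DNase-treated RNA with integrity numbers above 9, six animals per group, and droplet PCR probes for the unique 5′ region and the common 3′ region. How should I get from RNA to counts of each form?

Anyone would ask about degradation first, but integrity numbers above 9 make that an unlikely source of trouble.

I'm more interested in the fact that I'll identify the short form by something it lacks. When absence defines a class, anything that fails to register can push a molecule into that class. Here the identifying feature is the 5′ region, and it registers only if reverse transcription carries it into the same droplet as the 3′ region. An enzyme that stalls, or priming that splits the message among several cDNAs, will lower my long count and inflate my short one. If fasting induces only the long form, I could report that it induces both.

So sound RNA can look truncated, whether I copy it in a tube or in droplets. For cellular transcripts of this span, the supported route is one continuous cDNA per molecule. I'll use a single gene-specific primer just downstream of the 3′ amplicon, with SuperScript IV and about 500 ng of RNA in a tube, and no hexamers or pooled reverse primers. Then I'll dilute to below 20% positive droplets.

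Results vary between labs without a known explanation, so I need to see it work here. I'll run full-length DNA first, aiming for under about 6% partial patterns, then a synthetic long transcript, whose Poisson-corrected intact fraction should be near its electrophoresis value.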